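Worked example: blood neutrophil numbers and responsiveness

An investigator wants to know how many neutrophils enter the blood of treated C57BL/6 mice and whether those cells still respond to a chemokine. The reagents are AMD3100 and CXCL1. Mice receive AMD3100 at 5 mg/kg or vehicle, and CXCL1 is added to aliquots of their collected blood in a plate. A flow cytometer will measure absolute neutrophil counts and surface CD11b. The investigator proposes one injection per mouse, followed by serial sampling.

Here CXCL1 meets the cells only after they have left the animal. That matters because AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can rapidly kill mice, wild types included, when injected simultaneously. Experiments that put both into a mouse should give AMD3100 20 minutes earlier, a tolerated schedule that yields a roughly additive 10- to 14-fold rise. Evidence for that hazard is slight and differs among laboratories, so anyone injecting both should check tolerance in a small, closely watched pilot.

These mice receive just one active agent. They need no second injection or dosing gap, and the proposed design can proceed.

1. Take a small baseline sample from each mouse into anticoagulant, keeping the total planned blood volume within approved limits.
2. Inject AMD3100 or an equal volume of vehicle by the same route. Record this as time zero, and monitor the animals as usual.
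3. Collect small samples at one, two and three hours to find the peak.
4. Count neutrophils in an unstimulated aliquot with counting beads. Choose the first dilution for a rise of very roughly eightfold, and adjust as necessary.
5. Divide the remaining blood between CXCL1 and buffer wells. Keep processing delay, temperature and incubation time uniform, because handling alone can raise CD11b.
6. Stain the cells and acquire all samples with the same instrument settings. Compare each stimulated well with the buffer well from the same bleed.
7. Express mobilization as the absolute count divided by that mouse's baseline. Present the absolute counts as well, since low starting values exaggerate fold changes.

Interpret the results in the ordinary way. Counts above those of vehicle-treated mice indicate mobilization by AMD3100, and an increase in CD11b over the paired buffer well indicates that the circulating cells respond to CXCL1.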